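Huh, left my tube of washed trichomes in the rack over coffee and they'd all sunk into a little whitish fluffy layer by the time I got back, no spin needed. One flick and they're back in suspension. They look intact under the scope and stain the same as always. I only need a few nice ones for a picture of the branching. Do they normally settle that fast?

Yes, that's completely normal. Trichomes are very large cells with thick, dense walls, so they sink within a few minutes in a small tube. Their branches stop them packing tightly, which is why the layer looks fluffy and comes back up with one flick. It's handy, too, because settling is gentler on the branches than spinning.

For your picture:

1. Let them settle again and take 10 to 20 µl from the fluffy layer with a cut-off pipette tip, so the branches don't snag.
2. Put the drop on a slide, adding a little buffer if they're tangled together.
3. Rest the coverslip on two strips of tape so that it doesn't flatten them.
4. Find one lying clear of its neighbours with a 10× objective. Darkfield or DIC shows the outline nicely, as does brightfield with the condenser iris partly closed.
5. If the branch tips won't all come into focus together, take a short focus series and merge it into one image.

If you make a second slide from the resuspended tube, pipette straight after flicking, as they'll start sinking in both the tube and the tip.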